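# Rabies tracing labels cells near the injection site without Cre, and they look like inputs

In monosynaptic rabies tracing, a Cre-dependent split-ATG helper and EnvA-pseudotyped virus are expected to confine initial infection to starter cells, so every rabies-positive cell lacking the helper tag counts as an input. Yet rabies labels cells near the injection site even without Cre, and these cells lack clear tag staining. Expect up to about 20 per brain, which matters when a single starter has only a few dozen apparent local inputs or fewer.

This holds in mouse dorsal hippocampus with CVS-N2c rabies and about 50 nL of AAV2/1 helper at 3 × 10^10 infectious particles/ml. Its size with other doses, vectors or injection sites isn't established. The likely reason is that the helper leaks enough TVA receptor to admit rabies, but too little tag to stain and too little glycoprotein for distant spread.

Tracing still gives real signal. At matched survival times, brains with confirmed starters have more labelled hippocampal cells, over a wider area, than no-Cre brains. The medial entorhinal cortex stays free of background, even with a larger, higher-titre helper injection, so the usual uncorrected count is right there. Other distant regions need their own check. Also check distant cells for the helper tag in experimental brains, because some AAV serotypes infect through axons and could create starters there.

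Whatever the cause, start with a few no-Cre animals given your own virus lots and doses, and count local and distant cells separately. Match their survival time to your experimental animals, because labelling in Cre-injected brains rises with time after rabies injection.

To test a local conclusion, use a conservative subtraction. Take the highest control count and subtract it from both the cell type your claim rests on and the local total. For example, if that type makes up 40 of 50 cells and your highest control has 20, its share falls from 80% to 20 of 30, or about 67%. The conclusion passes if it still holds, although the adjusted share is not a validated measure of connectivity. Treat local counts at or below the control maximum as indistinguishable from background.

Let the controls decide. If their counts are negligible beside yours, count as usual. If they show distant labelling, control for background there too. If they show substantial local labelling only, leave distant counts alone and keep only the local conclusions that survive subtracting the highest control count.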